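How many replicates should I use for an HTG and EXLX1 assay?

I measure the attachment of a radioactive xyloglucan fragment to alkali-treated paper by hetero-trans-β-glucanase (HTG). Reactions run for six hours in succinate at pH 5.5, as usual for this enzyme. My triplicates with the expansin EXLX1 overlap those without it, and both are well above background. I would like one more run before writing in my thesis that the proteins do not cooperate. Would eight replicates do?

Repeat the comparison at pH 4.5, 5.5, 6.0 and 6.8, keeping at least triplicates with and without EXLX1 at each. That matters far more than extra replicates in your present buffer.

You are working at HTG's optimum, where stimulation by EXLX1 can be too slight to detect. It tends to be clearest around 4.5 and intermediate between 6 and 6.8. Eight replicates at 5.5 would only sharpen your answer for the least revealing condition.

Check the actual pH in larger mock reactions, as protein stocks can shift it, and make sure six hours falls within the linear phase throughout. Give each pH an inactivated-enzyme blank. From the corrected rates, tabulate both v(with)/v(without) and v(with) − v(without), because a small denominator flatters the ratio.

Wherever you see a response, try 0, 0.4 and 0.8 µg expansin per 20 mg paper, plus expansin without HTG. Improved access to cellulose should survive excess bovine serum albumin and disappear with soluble xyloglucan as donor.

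Support for this pH pattern is thin and involves unpurified proteins, so base your thesis statement on your own curve.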